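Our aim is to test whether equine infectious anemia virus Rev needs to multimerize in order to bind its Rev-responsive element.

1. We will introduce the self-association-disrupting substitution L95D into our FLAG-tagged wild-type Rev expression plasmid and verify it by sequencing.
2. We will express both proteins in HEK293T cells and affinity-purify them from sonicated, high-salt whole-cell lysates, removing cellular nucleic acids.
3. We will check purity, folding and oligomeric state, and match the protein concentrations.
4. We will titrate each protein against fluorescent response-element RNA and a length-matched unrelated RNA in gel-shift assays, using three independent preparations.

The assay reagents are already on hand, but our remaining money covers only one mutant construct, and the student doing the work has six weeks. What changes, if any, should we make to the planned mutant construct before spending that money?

L95D replaces a hydrophobic side chain with a charged one, so my first concern is that it could damage the fold as well as self-association. Lost binding would then say little about multimerization. Step 3 already checks folding and oligomeric state, however, and a gentler substitution would risk spending the only construct on a protein that still assembles.

I next consider whether the mutation removes an RNA contact. HIV-1 Rev binds through one continuous arginine-rich stretch, whereas the equine virus protein relies on two separated basic motifs, one central and one near the C terminus. Leucine 95 lies in neither, which makes direct interference less likely. It could still affect how they come together, too subtly for a folding measurement to detect. That limits the interpretation, but I see no other single substitution that would escape the same limit.

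Could the mutant need an added nuclear localization signal? In a cellular export assay, mislocalization could look like failure to bind. Here, sonication and high salt should recover protein from both nucleus and cytoplasm, and it meets its RNA in a tube. An extra basic sequence would solve nothing and might add nonspecific RNA binding. Likewise, matching concentrations deals with unequal expression, while removing cellular nucleic acids prevents them from occupying the binding site or bridging monomers.

The FLAG tag is small, is not expected to dimerize and is shared by both proteins. Changing it on the mutant would spoil that match. The unrelated RNA will help distinguish recognition from general stickiness, and three preparations will show whether a difference is reproducible. Specific binding by a mutant that stays monomeric would argue against a need for multimerization, while lost binding by a folded mutant would support that need without proving it.

I am fairly confident that no redesign would make better use of the money or the six weeks. I would make L95D in the existing FLAG plasmid exactly as planned.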